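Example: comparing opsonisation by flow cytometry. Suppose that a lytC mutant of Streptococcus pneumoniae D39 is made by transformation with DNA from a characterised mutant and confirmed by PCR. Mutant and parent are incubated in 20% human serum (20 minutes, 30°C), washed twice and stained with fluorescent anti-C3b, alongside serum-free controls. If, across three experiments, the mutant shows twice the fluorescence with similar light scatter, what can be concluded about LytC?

It helps to follow the bacteria through the assay. They leave their culture, spend twenty minutes in serum at 30°C while complement attaches, and then sit through washes and staining. LytC is a wall hydrolase that works well at about 30°C, so the parent could be digesting its wall while the mutant is not. Could that make the parent shed C3b or break up? It would have to lose about half its label, or a large part of the population would have to change state. Pneumococcal autolysis generally takes much longer than this in cells harvested during growth, and extensive damage should alter scatter. Cold washes and prompt reading or fixation leave little further opportunity.

You might also wonder whether mutant cells stay attached to one another, so that each event carries more antibody simply because it contains more bacteria. Doubling the material per event should shift scatter noticeably, and yours is similar. Daughter-cell separation also depends mainly on LytB, so this is an unlikely explanation.

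The remaining question is whether transformation changed something else. Donor DNA can bring in other variants, and an insertion can affect neighbouring genes, neither of which PCR excludes. However, the extra change would have to alter the surface enough to double deposition, for example by reducing capsule. Only a small fraction of the donor genome is transferred, the donor is characterised, and loss of a surface protein is a much more direct explanation. Complementation would settle the attribution, but nothing here points to a second defect.

You can reasonably conclude that LytC helps D39 limit C3b deposition under these conditions, with its loss roughly doubling the bound C3 fragments your antibody detects, assuming the serum-free controls are similarly low. The result does not tell you whether LytC acts directly on complement or through wall remodelling, or whether the difference increases phagocytosis.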